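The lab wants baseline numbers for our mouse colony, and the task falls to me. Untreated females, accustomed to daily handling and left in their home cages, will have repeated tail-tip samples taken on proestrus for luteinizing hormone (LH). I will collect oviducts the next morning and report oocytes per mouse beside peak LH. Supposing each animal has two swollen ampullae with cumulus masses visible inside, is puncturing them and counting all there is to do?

A hurried ampulla count can wrongly label a mouse as blocked when she has been stressed on proestrus and her ampullae are empty. Once in a while such a mouse has oocytes further down the tube, which is why an empty or unswollen ampulla calls for opening the whole oviduct.

My animals are unstressed and untreated, and their ampullae will be visibly full. The only thing that resembles a stress experiment is the serial bleeding, and mice like these have their oocytes in the ampulla even after repeated tail sampling. With swollen, oocyte-filled ampullae on both sides, nothing calls for a longer dissection.

So the ordinary count is right. I will collect both oviducts about 16 to 17 hours after the expected LH peak and put them in buffered saline. Then I will puncture each ampulla, count the cumulus-enclosed oocytes, and add left and right together. Those totals will go into the colony table next to each animal's peak LH, as planned.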